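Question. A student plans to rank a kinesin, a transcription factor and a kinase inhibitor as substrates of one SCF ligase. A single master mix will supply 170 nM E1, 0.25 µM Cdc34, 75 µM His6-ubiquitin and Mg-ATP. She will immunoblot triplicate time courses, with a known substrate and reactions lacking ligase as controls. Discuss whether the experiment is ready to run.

Model answer. Every measurement relies on an engineered molecule standing in for the natural one. Added bulk or charge can disturb working contacts while routine checks remain normal. For example, three HA tags on the tail of the human TRPM2 channel let it reach the cell surface but greatly reduce its currents, probably by disturbing a domain needed for opening.

The stand-in here is His6-ubiquitin, and the known substrate offers the same incomplete reassurance as surface expression. If a candidate is sensitive to the tag, all three replicates will rank it too low.

Such selectivity is known, though only qualitatively: His6-ubiquitin can strongly impair modification of one SCF substrate and leave a second unaffected. A shared mix therefore doesn't ensure fairness. She should use untagged ubiquitin at 75 µM, calculate conversion as 1 − U(t)/U(0) from the unsaturated unmodified band U, and rank initial ligase-dependent rates. Keeping the tagged reagent would require validating it against untagged ubiquitin for all three candidates.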